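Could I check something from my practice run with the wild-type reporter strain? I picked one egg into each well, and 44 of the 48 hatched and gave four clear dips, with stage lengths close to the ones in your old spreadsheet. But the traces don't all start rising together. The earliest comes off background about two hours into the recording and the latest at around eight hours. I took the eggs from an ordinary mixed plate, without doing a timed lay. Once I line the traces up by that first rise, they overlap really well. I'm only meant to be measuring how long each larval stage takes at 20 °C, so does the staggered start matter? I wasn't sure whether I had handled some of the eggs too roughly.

No, the staggered start doesn't matter, and nothing here suggests rough handling. Eggs on a mixed plate are of different ages, and at 20 °C they hatch roughly nine to eleven hours after being laid, so a six-hour spread is just what you'd expect. The signal rises when each larva hatches and starts taking up luciferin, which makes aligning on that first rise the right thing to do. Having 44 of 48 give four clear dips with the expected timing is a good run.

Measure L1 from the first rise to the end of the first dip, and each later stage from the end of one dip to the end of the next. It's worth recording the molts (the dips) and intermolts separately too, using the same threshold rule for every animal. Note the four wells you excluded and why.

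For the real runs, carry on as you are. Just start the reader promptly, and leave out the L1 duration for any well that is already above background at the first read, since you'll have missed its hatch. Allow enough time for the last hatcher to finish its fourth molt, for which about 70 hours is comfortable in wild type. A timed lay of an hour or two would tighten the start, but you don't need one to measure stage lengths.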